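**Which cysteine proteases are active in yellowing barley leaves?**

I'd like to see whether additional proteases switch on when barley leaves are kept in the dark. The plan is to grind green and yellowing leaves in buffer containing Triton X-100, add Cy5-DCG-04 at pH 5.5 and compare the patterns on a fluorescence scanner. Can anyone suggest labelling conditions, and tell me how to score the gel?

**Best answer:** Scoring every new band as a protease could credit your yellow leaves with enzymes they don't have. The usual probe is an ethyl ester, and in Triton extracts of ring-stage Plasmodium falciparum only a few of the proteins it tags are active cysteine proteases. Pretreating it with base gives cleaner labelling there. That benefit is unproven in plants, so take the following as your starting point and check it on the first gel.

Add 8 µl of water and 1 µl of 100 mM NaOH to 1 µl of 1 mM probe in DMSO, then wait 1 h. The mixture is 10 mM NaOH and 10% DMSO. Give a control aliquot of each leaf extract 10 µM ALLN for 30 min. Dilute the treated probe a hundredfold into all aliquots, to 1 µM, and allow 1 h at room temperature and pH 5.5. Scan equal protein loads on one gel.

The first time, add lanes of untreated probe with and without ALLN. If base treatment preserves the ALLN-sensitive bands and weakens the others, keep it, and score only what ALLN abolishes.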